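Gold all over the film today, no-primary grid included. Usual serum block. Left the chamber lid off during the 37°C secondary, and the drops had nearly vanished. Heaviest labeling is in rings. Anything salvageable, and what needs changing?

The secondary almost certainly dried onto the film. Evaporation deposits gold at the retreating edge of the drop, which explains both the rings and the labeled no-primary grid.

Dried gold rarely washes off, so plan to repeat. If the grids are irreplaceable and not yet stained, try three 10-minute washes in buffer with 0.05% Tween 20, treating the control identically. Areas between rings may still serve for morphology, but I wouldn't trust them for localization or counts.

For the next run:

1. Keep the lid on, with wet filter paper around the Parafilm.
2. Incubate the secondary for 45–60 minutes at room temperature on 30–50 µL drops. If you need 37°C, seal and prewarm the chamber.
3. Keep grids wet through every transfer, and wash on five or six buffer drops before the water rinses.
4. Make a fresh secondary dilution, but leave its concentration and your serum block unchanged, since nothing here implicates them.

If samples are scarce, run one no-primary grid first. A clean film confirms that drying was the problem. Should background persist, dilute the secondary another two- to threefold for scattered single particles, or spin it briefly and use the supernatant for clumps.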